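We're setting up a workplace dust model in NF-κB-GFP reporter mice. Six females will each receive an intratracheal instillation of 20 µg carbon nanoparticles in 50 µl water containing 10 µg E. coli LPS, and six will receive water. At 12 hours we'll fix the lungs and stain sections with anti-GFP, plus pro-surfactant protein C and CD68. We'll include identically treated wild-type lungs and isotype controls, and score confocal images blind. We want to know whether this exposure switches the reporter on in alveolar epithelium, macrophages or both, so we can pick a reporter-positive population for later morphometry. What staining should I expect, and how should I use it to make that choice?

The expected staining follows mainly from the LPS, since 10 µg is a strong inflammatory dose for a mouse lung. Alveolar macrophages respond directly through TLR4 and release TNF and IL-1, which activate NF-κB in neighbouring epithelium. Twelve hours allows GFP to accumulate in both. The likely picture is therefore patchy staining that follows the instillate, with GFP in some CD68-positive macrophages and some pro-surfactant protein C-positive type II cells. Airway cells and recruited neutrophils may also stain. Which population is brighter depends partly on the reporter line and cannot be predicted firmly.

Several things could mislead. Macrophages autofluoresce, and inflamed tissue can bind antibodies nonspecifically, but identically treated wild-type lungs and isotype controls reveal both effects. The water group accounts for basal reporter activity and the instillation itself, while blind scoring limits selective interpretation. Macrophages lying against epithelium could lend it apparent signal, but confocal sections allow GFP to be assigned to a marker-positive cell body. Carbon may adsorb some LPS, although it is unlikely to neutralise so large a dose.

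The design cannot separate the effect of carbon from that of LPS. However, the question concerns the combined exposure, so single-agent groups would not change the choice. Likewise, direct and cytokine-mediated activation both count as switching the reporter on.

The choice then comes from setting the GFP threshold on treated wild-type tissue and comparing the positive fraction of each population between exposed and water-treated reporters, with the mouse as the unit. Fractions are more informative than raw counts because inflammation changes cell numbers. A population qualifies if its positive fraction rises consistently across animals, with the epithelial result applying specifically to type II cells.

The existing controls leave little risk of choosing a falsely positive population, so the experiment should proceed as planned. If both qualify, as is likely, the one more clearly separated from its water control is the sensible choice for morphometry.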